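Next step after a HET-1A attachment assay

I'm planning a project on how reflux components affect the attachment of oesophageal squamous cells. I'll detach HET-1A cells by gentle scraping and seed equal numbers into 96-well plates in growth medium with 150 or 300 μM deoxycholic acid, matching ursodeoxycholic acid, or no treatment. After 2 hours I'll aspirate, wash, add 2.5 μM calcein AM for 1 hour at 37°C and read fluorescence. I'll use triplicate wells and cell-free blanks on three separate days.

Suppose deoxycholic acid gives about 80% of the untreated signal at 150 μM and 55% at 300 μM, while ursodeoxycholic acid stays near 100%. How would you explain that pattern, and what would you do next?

Let's start with what makes a well bright. A cell has to stay through the wash, cleave calcein AM and retain the product. If we concluded that deoxycholic acid impairs attachment and later proved wrong, the likeliest hidden step would be the aspiration, where we discard cells without asking whether they were alive. Our blanks would look fine, and so would ursodeoxycholic acid, which is much less disruptive to membranes and so cannot exclude toxicity.

How much killing would we need? To explain the whole effect, about 45% of the cells would have to be dead or failing within roughly three hours. Deoxycholic acid forms micelles in the low millimolar range, so at 300 μM we are well short of wholesale membrane dissolution. It can trigger apoptosis, and freshly scraped cells may be more vulnerable, but losing nearly half after only two hours of exposure is less likely than a sublethal effect on adhesion. Scraping damage alone is shared across the wells.

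We could also be misled if the same number of cells attached but each was dimmer. That would require almost halving the signal per cell, even though we wash out the bile acid before loading the dye. This seems unlikely, and a quick image of the wells would show it.

So we would read the pattern as a dose-dependent reduction in attachment by deoxycholic acid, which its more hydrophilic counterpart does not share. Next, we would collect the unattached cells, check membrane integrity and caspase activity, and wash and replate some in fresh medium. If they are viable and reattach, we have a reversible adhesion defect. We would then compare attachment on fibronectin, vitronectin, laminin and collagen, and measure surface versus total levels of the integrins implicated, since altered integrin availability or activity is a plausible cause of such a rapid change.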